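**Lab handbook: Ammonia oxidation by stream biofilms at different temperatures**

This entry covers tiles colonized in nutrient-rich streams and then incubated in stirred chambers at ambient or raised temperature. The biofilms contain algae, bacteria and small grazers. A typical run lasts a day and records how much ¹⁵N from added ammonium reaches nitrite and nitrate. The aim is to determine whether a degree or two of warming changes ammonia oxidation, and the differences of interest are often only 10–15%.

1. **Follow ammonium's ¹⁵N fraction, F, for the whole run whenever possible.** Divide the slope of labeled nitrite plus nitrate by time-averaged F. This matters most because grazers and bacteria release unlabeled ammonium while algae remove tracer. Using initial F underestimates oxidation, and temperature can change the size of that error enough to create or conceal a 15% effect. Good replication and a high r² will not expose it.

2. **Set up two kinds of chamber at each temperature.** One gets labeled ammonium and unlabeled nitrite, and its partner gets labeled nitrite and unlabeled ammonium. Use identical doses, such as 1 µM of each, to keep conditions comparable. The partner yields a rate that does not rely on F.

3. **Collect about four time points, including zero.** Determine concentration and ¹⁵N fraction for both nitrite and nitrate. Destroy nitrite with sulfamic acid before nitrate analysis so that its label is not counted as nitrate.

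4. **Work out rates in the partner chambers.** Let f be nitrite's average ¹⁵N fraction across an interval Δt.

   Nitrite oxidation = Δ[¹⁵NO₃⁻] / (f × Δt).

   Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.

   The last term restores the unlabeled nitrite that has already become nitrate. Expect poor sensitivity if oxidation is very slow relative to the nitrite pool.

5. **Balance the label.** Nitrite's ¹⁵N loss should equal nitrate's gain, because the calculation assumes that nothing else makes or consumes nitrite.

6. **Examine the ammonium concentrations.** Where they are below saturation or unequal between temperatures, compare first-order rate constants as well, since substrate supply also affects rates.

7. **Accept a small temperature effect only if step 1 or step 4 supports it.** Disagreement between methods that varies with temperature indicates unequal bias. No general correction factor is established, so check each experiment. With only initial F, describe the rates as apparent and explain that a change in tracer dilution could account for the difference.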